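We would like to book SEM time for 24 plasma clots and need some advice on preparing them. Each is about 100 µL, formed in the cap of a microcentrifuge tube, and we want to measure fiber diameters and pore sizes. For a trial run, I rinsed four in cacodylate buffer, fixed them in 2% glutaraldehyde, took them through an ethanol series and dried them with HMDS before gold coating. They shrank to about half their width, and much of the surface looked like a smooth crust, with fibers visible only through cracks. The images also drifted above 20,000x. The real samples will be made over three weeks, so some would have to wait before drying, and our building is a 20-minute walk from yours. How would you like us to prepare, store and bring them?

Please bring them fixed and still wet in buffer, and we'll critical point dry them together. The shrinkage most likely happened during HMDS drying, while the crust is probably residual plasma protein or a film formed where the clot met air.

Form the clots in a humid chamber, then wash them in their caps in 50 mM cacodylate with 100 mM NaCl, pH 7.4, changing it at least three times over two hours or more. Piercing the caps beforehand and sealing them with removable Parafilm helps solutions get through. Fix in 2% glutaraldehyde for two hours, rinse three times and store in buffer at 4°C. Three weeks is fine, but spread your experimental groups across preparation days.

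Carry them upright in full, labeled tubes inside a sealed secondary container, and tell us which contain cacodylate, since it is arsenical. The walk won't harm them.

We'll dehydrate from 30% to 100% ethanol without exposing them to air, dry them and split them to reveal the interior. The drift was probably charging, so we'll ground them with silver paint, apply about 5 nm of platinum or gold/palladium and image at 3 to 5 kV.

Send two spare clots first so we can check the method. Some shrinkage is unavoidable, so treat the measurements as comparative, and use confocal imaging if you need hydrated pore sizes.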